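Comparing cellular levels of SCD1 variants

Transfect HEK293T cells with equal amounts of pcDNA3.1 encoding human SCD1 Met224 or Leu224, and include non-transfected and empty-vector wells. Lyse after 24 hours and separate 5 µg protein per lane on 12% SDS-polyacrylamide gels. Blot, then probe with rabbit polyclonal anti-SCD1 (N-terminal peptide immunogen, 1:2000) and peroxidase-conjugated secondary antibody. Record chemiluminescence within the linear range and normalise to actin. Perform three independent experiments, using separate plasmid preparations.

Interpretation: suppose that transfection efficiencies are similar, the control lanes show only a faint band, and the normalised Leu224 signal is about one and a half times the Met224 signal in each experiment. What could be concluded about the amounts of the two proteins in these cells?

The first thing to check is whether the antibody sees both variants equally, since a difference in affinity would look just like a difference in amount. It would have to capture about 50% more antibody per molecule of Leu224 to explain your result. However, it was raised against an N-terminal peptide that is identical in both proteins and far from residue 224. SDS also largely removes the folding through which a distant substitution might affect that epitope. A conservative methionine-to-leucine change is therefore very unlikely to alter detection appreciably.

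Endogenous SCD1 also contributes to both bands, but your control lanes show that it is faint. If it were a tenth of the Met224 signal, subtracting it would only move the ratio from 1.5 to about 1.56. A difference in DNA delivery could matter more, but similar transfection efficiencies and the same result from separate plasmid preparations argue against that.

You can conclude that these cells contain roughly one and a half times as much Leu224 as Met224 protein 24 hours after transfection. The blot does not tell you whether that comes from greater synthesis or slower degradation, or whether desaturase activity rises with it. Measuring the mRNA and running a cycloheximide chase would address the cause, but neither is needed to support the difference in amount.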